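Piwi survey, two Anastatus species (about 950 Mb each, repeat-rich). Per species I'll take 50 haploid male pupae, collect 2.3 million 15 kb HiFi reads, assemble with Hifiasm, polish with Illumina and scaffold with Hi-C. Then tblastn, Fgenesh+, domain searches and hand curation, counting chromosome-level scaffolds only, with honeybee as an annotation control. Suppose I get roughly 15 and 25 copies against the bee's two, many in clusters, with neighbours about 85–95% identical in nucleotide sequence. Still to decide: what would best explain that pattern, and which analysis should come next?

I'll picture one Piwi locus on its way into the assembly. Inside a haploid male it has no allelic partner, but at extraction it joins versions from 49 other males. It is sheared, sequenced and handed to Hifiasm, which could retain different alleles as separate contigs. Could it reach the final count disguised as two genes?

That can happen, but it would have to happen repeatedly to turn two loci into 15 or 25. Alleles usually differ by roughly a percent or two at most, whereas these neighbours differ by 5–15%. Redundant haplotigs also tend to remain outside chromosome-level scaffolds. I could believe an occasional false copy, but hardly the whole expansion.

My locus could instead be merged with its neighbour or left unplaced. However, it travels in accurate 15 kb reads at about 36-fold coverage, so neighbours this divergent should separate readily. Nearly identical copies might collapse, and unplaced ones would be omitted, but both would make the count conservative. Once the locus is on a scaffold, domain checks and curation should keep it from being counted as several fragments.

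My best explanation is a real Piwi expansion, largely through tandem duplication, with different amounts of gain or loss in the two species. I would next build a Piwi/Aubergine/Ago3 gene tree including honeybee and closer chalcid relatives, reconcile it with the species tree, and compare cluster order and flanking genes. That will separate shared duplications from species-specific ones, although gene conversion can make copies look younger. Read depth and reads spanning adjacent copies can confirm the counts along the way. Defence against transposons is a plausible driver in these repeat-rich genomes, but it would need support from selection analyses, germline expression and piRNA data.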